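Dear colleague,

When fly neurons branch alike with a synapse-blocking toxin and its inactivated form, it is easy to decide that neither did anything. Yet the inactivated form can change branching slightly, possibly through lingering activity, and obscure a small effect.

Likewise, a protein that bursts no more red cells than buffer may still be damaging. Buffer alone causes some bursting, which added protein probably reduces. Both controls contribute a signal that then gets deducted from the treatment.

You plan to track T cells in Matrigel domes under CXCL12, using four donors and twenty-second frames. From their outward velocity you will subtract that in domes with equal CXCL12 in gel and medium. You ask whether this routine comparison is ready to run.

Your equal domes occupy the buffer's position, as the only zero, and could have a signal of their own. Neutrophils in collagen can drift outward despite equal additions, possibly because the matrix adsorbs attractant. That evidence is slim, and I only suspect the same of Matrigel, but you could subtract away real chemotaxis.

Before starting, add two conditions per donor. Domes without CXCL12 should show near-zero outward velocity, and will be your baseline for direction. Domes with it only in the gel should draw cells inward. Retain the equal domes to measure the speed gained over baseline, and inspect their outward velocity separately to see whether my suspicion holds.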